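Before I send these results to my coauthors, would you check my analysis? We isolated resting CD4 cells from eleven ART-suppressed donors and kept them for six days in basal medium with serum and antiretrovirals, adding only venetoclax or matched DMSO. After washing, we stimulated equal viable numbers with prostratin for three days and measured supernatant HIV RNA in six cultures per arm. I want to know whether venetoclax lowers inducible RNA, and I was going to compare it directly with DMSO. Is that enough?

Yes, that comparison answers your question. Extra arms become necessary when a PKC agonist accompanies the killing agent during pretreatment. The agonist can then reduce the response to later stimulation on its own, making a negative result ambiguous. Your cells first met prostratin in the final assay, after six unstimulated days, so DMSO is the appropriate baseline.

Start by confirming that each donor's DMSO signal is high enough above the quantification limit to show a decline. Take the median RNA for each arm and calculate percentage reduction as 100 × (1 − venetoclax/DMSO). Use a rank-sum test for the cultures within a donor, and a signed-rank test on the eleven log ratios for the overall result. Present every donor in a single analysis.

Include viable cell recovery alongside the RNA, since venetoclax can also kill uninfected lymphocytes. Describe any decrease as less inducible HIV RNA per surviving CD4 cell, because showing that infected cells died would take separate evidence. If RNA is unchanged, report no detectable reduction at this dose and duration.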